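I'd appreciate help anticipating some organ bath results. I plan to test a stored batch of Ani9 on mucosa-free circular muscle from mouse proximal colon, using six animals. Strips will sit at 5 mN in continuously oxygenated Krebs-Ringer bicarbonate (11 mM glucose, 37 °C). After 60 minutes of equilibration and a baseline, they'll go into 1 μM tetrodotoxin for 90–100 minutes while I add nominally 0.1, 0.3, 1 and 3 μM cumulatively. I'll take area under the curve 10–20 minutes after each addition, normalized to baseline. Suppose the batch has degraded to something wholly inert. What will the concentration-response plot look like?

An inert batch leaves only tetrodotoxin and time to shape the readings. Tetrodotoxin removes tonic inhibitory nerve input to proximal colon circular muscle, so activity usually rises above the pre-toxin baseline and settles within minutes.

Because the higher doses come later, rundown could in principle draw a false inhibition curve. That would require the strips to lose a substantial part of their activity within about 100 minutes. Mouse colonic muscle in warm, oxygenated Krebs with 11 mM glucose normally keeps contracting for several hours, and these thin, mucosa-free strips are easily supplied by diffusion. The hour of equilibration also absorbs most of the early settling. Individual strips may drift a little either way, but that is unlikely to resemble the large, progressive suppression expected from an active blocker.

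Expect an essentially flat plot from 0.1 to 3 μM, with scatter between animals and no meaningful IC50. It should sit at the tetrodotoxin-only level, probably above 100% of the original baseline, or near 100% if you normalize to the tetrodotoxin plateau.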